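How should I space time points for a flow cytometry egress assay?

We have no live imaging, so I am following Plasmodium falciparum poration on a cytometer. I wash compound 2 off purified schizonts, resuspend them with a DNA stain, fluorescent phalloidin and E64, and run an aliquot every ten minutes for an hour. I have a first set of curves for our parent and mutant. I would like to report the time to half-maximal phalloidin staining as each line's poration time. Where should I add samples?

Choose your sampling times from a new run without E64, and take your reported kinetics from that condition too. E64 keeps porated cells around by blocking host rupture, but it can also delay vacuole rupture and poration. Your half-times could be about twice too long, with flatter curves. That happens in the cells, so a cytometer inherits it just as a microscope does. Giving both lines the drug does not cancel the error, since your gene might act through a protease that E64 inhibits.

Without E64, a porated cell usually bursts within seconds, so count the disappearance of schizonts instead.

1. Hold both lines in 1 µM compound 2 for the same period, between four and six hours.
2. Wash into E64-free medium at 37°C and start the clock. Keep a portion in compound 2 to reveal losses from handling.
3. Take a baseline count immediately, then sample about every two minutes to 30 minutes. Read each aliquot at once, because egress continues in a waiting tube.
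4. Count intact, DNA-bright schizonts relative to counting beads. If that ratio is S, the fraction ruptured is 1 − S(t)/S(0). A late baseline would miss early ruptures and make a fast line look slower.
5. Concentrate later sampling where these curves rise, extending the run if they have not levelled off.
6. Report the time to half-maximal rupture as an upper bound on poration time in cells that egress, along with the fraction that never ruptures.
7. Keep E64 and phalloidin in a separate tube to ask whether each line porates at all.

Don't just halve your existing numbers. Results differ between labs, and the evidence that E64 masks phenotypes is thin. Check whether staining under E64 lags behind rupture without it, and compare the mutant-minus-parent difference in both conditions across independent experiments.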